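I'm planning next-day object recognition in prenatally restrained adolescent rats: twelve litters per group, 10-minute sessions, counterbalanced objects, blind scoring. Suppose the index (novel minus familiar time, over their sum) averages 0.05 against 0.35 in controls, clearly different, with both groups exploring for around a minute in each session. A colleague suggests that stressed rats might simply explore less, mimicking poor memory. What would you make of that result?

Your colleague's mechanism is real in principle. A rat that barely samples the objects has little to remember the next day, and one that barely explores at test gives an unreliable index. To pull 0.35 down to 0.05, though, the shortfall would have to be substantial, and your groups both explore for around a minute in each session. They had similar opportunity to learn and similar denominators at test. Your indices correspond to roughly 40 seconds on the novel object and 20 on the familiar one in controls, against 31.5 and 28.5 in stressed rats. The same amount of exploration is being divided differently.

A separate possibility is that stressed rats remember the familiar object but are less drawn to novelty, since prenatal stress can increase anxiety. Wariness would have to cancel nearly all of the normal preference, and I would expect wariness that strong to show up on the first day too, when both objects are new. Normal exploration then makes this less likely, although it cannot exclude a subtler change in preference. Intact discrimination after a short delay would address that, if you wanted to claim a defect specifically in retention.

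I would read the result as impaired next-day object recognition after prenatal restraint, with poorer memory the likeliest explanation. Reduced exploration does not account for it. Report the exploration times for both sessions beside the index, and describe the stressed group as showing little or no discrimination.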